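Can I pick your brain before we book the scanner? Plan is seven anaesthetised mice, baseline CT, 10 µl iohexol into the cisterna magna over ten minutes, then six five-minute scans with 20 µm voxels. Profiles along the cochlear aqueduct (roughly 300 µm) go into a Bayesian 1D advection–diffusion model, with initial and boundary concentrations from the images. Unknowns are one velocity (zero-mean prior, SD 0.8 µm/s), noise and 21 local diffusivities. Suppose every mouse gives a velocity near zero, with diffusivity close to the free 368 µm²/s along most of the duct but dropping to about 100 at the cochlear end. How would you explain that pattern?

I'd read that as mainly diffusive transport, with a partial barrier at the cochlear end, perhaps a membrane, connective tissue or a narrowing. The same flux needs a steeper gradient across a restriction, which your model reports as roughly three- to fourfold lower diffusivity.

Could the zero-centred prior be hiding a flow that mimics this? Matching diffusion over 300 µm takes roughly 1.2 µm/s, and confining the steep gradient to one end would take several times that. Such flow would also flatten the remaining profile, so it is a poor explanation for a local dip. Slow flow remains possible within your posterior intervals, and histology would show what the restriction is.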